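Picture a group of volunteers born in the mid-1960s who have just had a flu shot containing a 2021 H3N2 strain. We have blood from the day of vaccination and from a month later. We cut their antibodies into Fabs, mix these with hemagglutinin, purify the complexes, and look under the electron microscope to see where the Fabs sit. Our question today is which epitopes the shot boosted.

Which hemagglutinin should we use? Take the vaccine's, plus older ones these people probably met, such as 1968 H3. Image both bleeds on each protein separately, and count sites that appear or increase on any of them. Avidity lets a vaccine recall B cells whose individual Fabs bind it too weakly to survive purification. Those Fabs may still grip the childhood strain, where the first bleed distinguishes boosting from existing immunity. Evidence for this is sparse, so check any extra sites with competition assays on the paired sera.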